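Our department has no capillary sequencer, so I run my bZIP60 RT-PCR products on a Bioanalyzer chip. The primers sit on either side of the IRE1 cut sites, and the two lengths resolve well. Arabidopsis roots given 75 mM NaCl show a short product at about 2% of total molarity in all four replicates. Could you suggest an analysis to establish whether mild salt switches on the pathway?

The usual analysis divides the short product by the total, but that counts everything of that length as spliced RNA. PCR across the bZIP60 double hairpin can make a little spliced-size product from unspliced template. Because it apparently arises during amplification, expect it to reach a chip too, and check directly.

1. Amplify replicate genomic DNA reactions with the same primers, enzyme and cycles, at roughly the roots' unspliced template input. Run them with salted and unsalted samples. Genomic DNA contains no spliced molecules, so its short product is background.
2. Dilute the templates to check that both products respond linearly.
3. If they do, calculate f = spliced/(spliced + unspliced) from molarities, and the same fraction b for genomic DNA. Report 100 × (f − b)/(1 − b).
4. If the long product saturates, use an in vitro transcribed spliced RNA curve to report copies per microgram, minus genomic background.

Call salted roots positive only above the background mean plus three standard deviations, then compare them with corrected unsalted roots. Your whole 2% could disappear.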